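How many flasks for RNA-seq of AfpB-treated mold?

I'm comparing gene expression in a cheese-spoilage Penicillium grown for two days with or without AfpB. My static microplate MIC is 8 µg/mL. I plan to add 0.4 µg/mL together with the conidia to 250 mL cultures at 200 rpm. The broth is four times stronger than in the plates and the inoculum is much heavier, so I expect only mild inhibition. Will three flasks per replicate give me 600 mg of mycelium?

Best answer: They may give you none. Your dose is MIC/20, and an antifungal protein present from inoculation can stop strongly shaken cultures at roughly MIC/60. Even around MIC/130, you could lose some 95% of the biomass. Stronger broth and extra conidia are no guarantee of protection.

Find the dose in the flasks themselves. Keep your intended volume, speed, broth, inoculum and two-day harvest, and test 0.5, 0.25, 0.125, 0.063, 0.031, 0.016 and 0.008 µg/mL alongside an untreated culture. The evidence for this shift is limited to one protein and fungus, and its cause is unknown, so extend the series whichever way is needed to find partial growth.

Weigh the mycelium and take a dose that inhibits repeatably while leaving a workable harvest. Only then count flasks, dividing 600 mg by the treated yield and rounding up. If a flask gave 80 mg, you would need eight per replicate.

In the main run, confirm that the treated-to-control weight ratio matches the pilot. If inhibition is severe, some expression differences may simply reflect delayed development.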